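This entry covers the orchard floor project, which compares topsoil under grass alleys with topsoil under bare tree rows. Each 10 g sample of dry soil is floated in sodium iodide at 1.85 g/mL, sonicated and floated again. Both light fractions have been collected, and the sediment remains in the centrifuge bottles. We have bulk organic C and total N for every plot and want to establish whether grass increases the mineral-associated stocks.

Dry the sediment without washing it, and include the salt in its mass.

1. Analyse the iodide powder for C and N, since any impurity would be counted as soil.
2. Aspirate thoroughly, but do not rinse. Diluting the salt probably disperses the sodium-saturated particles and dissolves organic matter. Three washes can remove around a tenth of total soil carbon. Richer soils tend to lose more, which could hide a benefit of grass.
3. Transfer to a tared dish, keeping all transfer water, and dry to constant mass at 50 °C.
4. Weigh, grind everything and store in a desiccator, because the salt absorbs moisture.
5. If carbonates are present, acid-fumigate weighed subsamples in a hood, as iodine may escape. Arrange halogen trapping with the analyst.
6. Calculate pool C (g/kg soil) = measured C (g/kg) × salty fraction mass (g) / 10 g, and likewise N. The salt dilution cancels.
7. Compare summed pools with bulk contents to reveal losses. Expect carbon recovery around 90% or better. Nitrogen recovery can be poor with iodide, so interpret it cautiously.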